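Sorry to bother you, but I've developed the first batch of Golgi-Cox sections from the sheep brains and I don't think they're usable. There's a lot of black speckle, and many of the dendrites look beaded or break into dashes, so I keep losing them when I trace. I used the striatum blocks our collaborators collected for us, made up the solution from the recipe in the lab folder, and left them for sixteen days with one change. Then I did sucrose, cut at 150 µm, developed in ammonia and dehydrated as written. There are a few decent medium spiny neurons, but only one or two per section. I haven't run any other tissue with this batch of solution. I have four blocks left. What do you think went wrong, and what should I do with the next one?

My best guess is that the tissue deteriorated or was frozen before staining, as either gives sparse, broken dendrites. Ask your collaborators about post-mortem delay, freezing and fixation. The untested solution is the other suspect, especially for the speckle.

Hold the four blocks until you've run a control. Check the recipe against a published one, make fresh solution, let it settle in darkness for five days and filter it. Stain fresh rodent or abattoir brain in both old and new batches, rinsing well before ammonia.

If only the old batch fails, use the new one on a 5 mm slab of your next block. If both fail, check development. If both work, blame the blocks and request tissue immersed straight after death, sending your collaborators the solution beforehand. If yours were frozen unfixed, also try impregnating a 3 mm slab in ice water for 30 days to slow decay after thawing. The benefit in sheep is uncertain, so compare a room-temperature slab.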